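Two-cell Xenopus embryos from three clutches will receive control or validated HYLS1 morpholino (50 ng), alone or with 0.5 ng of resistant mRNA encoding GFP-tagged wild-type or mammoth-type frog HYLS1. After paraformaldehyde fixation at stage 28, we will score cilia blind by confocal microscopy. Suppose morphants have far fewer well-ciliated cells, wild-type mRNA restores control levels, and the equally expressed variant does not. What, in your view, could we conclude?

My first question is whether the cilia loss really reflects HYLS1 depletion. Fifty nanograms is a substantial morpholino dose, and toxicity or off-target effects could disturb the epidermis. To mislead me, though, they would have to cause most of the defect, and then resistant wild-type mRNA should not restore control levels. Full rescue, alongside the control morpholino, makes that explanation unlikely.

Next I wonder whether the variant could fail for a technical reason. Injected mRNA decays and distributes unevenly, and GFP can hinder a protein. However, both constructs share the tag, dose and delivery, and they are equally expressed. The wild-type result shows that enough functional tagged protein lasts to build the cilia seen at stage 28. The sequence change is the remaining difference.

Finally, I consider that this change sits in a frog protein. That makes the comparison clean, but other residues or binding partners in the mammoth might have softened its effect. This limits the extrapolation without weakening the frog result.

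I would conclude that HYLS1 is needed for normal ciliation of these cells, and that the mammoth-type change impairs that function in frog HYLS1, making it a loss-of-function or reduced-function variant in this assay. That supports its having been deleterious in mammoths carrying it, although it does not establish complete inactivity, the step that fails, or that those animals had a ciliary disease.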